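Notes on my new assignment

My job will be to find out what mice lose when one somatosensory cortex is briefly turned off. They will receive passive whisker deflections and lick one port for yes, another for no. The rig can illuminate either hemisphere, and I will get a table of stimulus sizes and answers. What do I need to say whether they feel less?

My first impulse is to use the hemisphere on the stimulated side as a control. But silencing there produces extra yeses, even with nothing to feel, while silencing opposite produces fewer. Subtracting them would exaggerate my effect. Labs don't all agree on this, so I need to see what our preparation does.

I'll use one target per session and light half the trials, interleaved, with zero and near-threshold stimuli included. Each target gets compared with its own dark trials. I also need recordings to prove suppression, and a control where the mouse sees light that cannot reach its brain.

A higher threshold won't settle my question. I'll plot raw answers and false alarms, and calculate d′ as z(hit rate) minus z(false-alarm rate), since contralateral silencing costs some near-threshold sensitivity too. A separate group trained with swapped ports will distinguish favouring an answer from favouring a lick direction.

If ipsilateral answers and false alarms hold steady within tight intervals, I'll keep that control. If they shift, I'll silence both sides and check that the bias largely cancels before writing anything about feeling less.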